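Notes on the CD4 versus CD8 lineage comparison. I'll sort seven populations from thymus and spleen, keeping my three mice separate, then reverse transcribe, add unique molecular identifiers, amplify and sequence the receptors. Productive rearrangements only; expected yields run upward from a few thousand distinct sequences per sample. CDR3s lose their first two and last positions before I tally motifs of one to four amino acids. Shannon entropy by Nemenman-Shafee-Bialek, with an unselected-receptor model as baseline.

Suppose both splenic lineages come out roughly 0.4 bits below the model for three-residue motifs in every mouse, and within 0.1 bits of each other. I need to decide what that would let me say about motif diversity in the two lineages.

I could say that splenic CD4 and CD8 cells have similar three-residue motif diversity, and that both are modestly less diverse than the unselected model predicts. A drop of 0.4 bits means about a quarter fewer effective motifs, while a gap of at most 0.1 bits puts the lineages within about 7% of each other.

Could small samples produce that deficit? Missing rare motifs pulls entropy down, and there are 8,000 possible triplets. However, a trimmed CDR3 supplies roughly nine, so even 3,000 sequences give around 27,000 observations, concentrated in a fraction of those possibilities. With a few thousand motifs in use, the bias from simple counting would be roughly 0.1 bits, and the Nemenman-Shafee-Bialek estimator should reduce it. Overlapping motifs aren't independent, but I would need much thinner samples to lose 0.4 bits this way. Sampling is adequate for triplets, and getting the same result in three separately analysed mice means that no single animal is driving it.

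The shared reduction fits selection narrowing the generated repertoire by a similar amount in each lineage. Its size is measured relative to the model, whereas the baseline cancels when I compare CD4 directly with CD8. Entropy describes how widely and evenly usage is spread, so the lineages could reach the same value while favouring different motifs. My statement will therefore be about the amount of diversity.

I would write: "In all three mice, three-residue CDR3 motif entropy was approximately 0.4 bits below the unselected model in both splenic lineages, with CD4 and CD8 differing by no more than 0.1 bits."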